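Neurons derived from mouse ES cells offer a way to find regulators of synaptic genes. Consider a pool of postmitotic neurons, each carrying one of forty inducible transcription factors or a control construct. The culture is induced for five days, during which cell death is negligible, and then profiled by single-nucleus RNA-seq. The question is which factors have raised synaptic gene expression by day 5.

Use the day 5 sample and compare each factor with controls in the ordinary way, correcting for multiple testing and reporting nucleus counts. Late sampling misleads when responding cells lose ground in a pool. This occurs among ES cells in serum/LIF, where potent factors act within a day and then slow division and increase death, making a 24-hour harvest the priority. These neurons are neither dividing nor appreciably dying, so a strong factor keeps its share of the population. No earlier harvest is needed to answer the question.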